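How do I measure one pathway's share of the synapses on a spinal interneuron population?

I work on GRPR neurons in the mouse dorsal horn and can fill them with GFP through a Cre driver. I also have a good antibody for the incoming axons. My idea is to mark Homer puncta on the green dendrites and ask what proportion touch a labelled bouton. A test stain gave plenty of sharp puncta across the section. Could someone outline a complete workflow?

**Best answer:** Change your postsynaptic marker to virally expressed, Cre-dependent PSD95-tagRFP. GRPR neurons have many excitatory synapses where Homer staining is very weak, and their spines often look empty. The reason is unknown. It happens despite sharp puncta on adjacent cells and normal Homer1 mRNA, so your test stain does not validate the count. You would underestimate the total by an unmeasured amount, and the pathway's share could be wrong in either direction.

1. Combine about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP with 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl injection.
2. Inject lumbar cord 400 µm lateral to the midline and 300 µm deep, at 30–40 nl/min. A CreERT2 line needs tamoxifen four to five days afterwards.
3. Perfuse with 4% formaldehyde roughly 18 days after surgery.
4. Stain 60 µm sections for GFP and your axonal marker, keeping red for tagRFP. Add Homer to a few.
5. Collect stacks with a 63×/1.4 objective at 0.3–0.5 µm steps, ideally with Airyscan.
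6. Turn off the axonal channel and mark tagRFP puncta within spines and shafts. Use only doubly labelled dendrites, since some cells take up one vector.
7. Where dendrites are tangled, pick one punctum per 3 µm grid square by a fixed rule. Gather at least 100 per region, from several regions and sections per mouse. This gives a population estimate.
8. Turn the axonal channel on and divide apposed puncta by sampled puncta.
9. If you sampled only the pathway's termination band, call the result band-specific or multiply it by that band's share of all the cells' puncta.

Most spines should contain tagRFP, and the proportion of tagged puncta without Homer estimates what your original plan would have missed. Complete detection by the tag is unproven, and overexpression can change synapse size and number. Make sure that puncta face glutamatergic boutons, and compare spine density with mice given GFP alone.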